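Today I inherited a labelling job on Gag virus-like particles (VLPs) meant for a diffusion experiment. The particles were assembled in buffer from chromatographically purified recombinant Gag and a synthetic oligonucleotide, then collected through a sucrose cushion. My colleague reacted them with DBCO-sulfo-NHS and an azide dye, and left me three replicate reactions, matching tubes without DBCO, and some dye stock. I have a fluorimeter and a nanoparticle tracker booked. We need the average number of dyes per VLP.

Before dividing dye by particles, I should ask what else in the tube could have reacted. When Gag particles bud from cells, extracellular vesicles follow them through the cushion. Those vesicles can take most of an amine-directed label even as a minority, leaving a high average and mostly dark VLPs. With that sort of material I would first test whether the vesicles alone accounted for the signal.

These particles, though, were assembled in buffer from purified protein and an oligonucleotide. Nothing budded, and no culture supernatant went onto the cushion, so there is no vesicle population to take the dye. A mock culture would correspond to nothing in my sample. The ordinary bulk calculation is the right one, and this is how I'll do it.

1. I'll remove free dye from the reactions and the controls by the same size-exclusion procedure, using a buffer that keeps the particles assembled.
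2. I'll make a dye standard curve in that buffer and read every sample within its linear range.
3. I'll convert each molar dye concentration to molecules per millilitre by multiplying by Avogadro's number and dividing by 1,000.
4. I'll count particles by scattering in those same cleaned samples, so that column losses don't distort the ratio. The size distribution will show me whether labelling caused clumping.
5. I'll divide dye molecules per millilitre by particles per millilitre for each tube, then subtract the value for its control without DBCO. That removes dye that merely stuck or survived the cleanup.
6. I'll report the mean and standard deviation of the three reactions.

I'll note that the calibration assumes bound dye is about as bright as free dye. The result can then go into the diffusion experiment's records as mean dyes per VLP.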